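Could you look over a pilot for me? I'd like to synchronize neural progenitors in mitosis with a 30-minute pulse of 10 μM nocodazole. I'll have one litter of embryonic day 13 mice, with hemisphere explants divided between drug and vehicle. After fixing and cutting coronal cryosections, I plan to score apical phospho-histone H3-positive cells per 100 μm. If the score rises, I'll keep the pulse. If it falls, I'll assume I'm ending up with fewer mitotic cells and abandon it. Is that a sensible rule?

Add a length measurement before applying that rule. In cerebral wall slices at this stage, 10 μM nocodazole thins the wall and lengthens the apical surface about 1.2–1.3-fold, which takes about 20% off the score with no change in mitotic number. In hemispheres given your pulse, expect density to fall by roughly a quarter.

Why does it fall? Much of the drop is likely due to progenitors becoming shorter and wider without microtubules, which spaces mitoses out. It remains possible that it mainly reflects fewer nuclei arriving, since they need microtubules to reach the surface. You needn't settle that first, because the steps are the same either way.

1. Choose anatomically matched sections from treated and vehicle littermates, and score them as planned.
2. In those sections, trace the whole apical contour between the same two landmarks. A counting window of set width won't reveal expansion.
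3. Divide the treated length by the vehicle length. Labs don't all get the same result, and hemispheres may expand less than slices, so rely on your own ratio.
4. If the surface is longer, multiply the treated score by the ratio as a workable correction, leaving vehicle alone. If length is unchanged, keep the raw scores.
5. Compare the groups. For example, if vehicle scores 8.0, treated scores 6.2 and your ratio is 1.2, compare about 7.4 with 8.0.

This adjusts only the direction you traced. Any spreading at right angles to the section also leaves fewer cells in it, so a shortfall as small as that one could conceal an equal or even greater number of mitoses. It would demonstrate neither enrichment nor loss.

Rewrite your rule around the adjusted score. Pursue the pulse if that clearly exceeds vehicle, and don't discard it on a raw decrease alone.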